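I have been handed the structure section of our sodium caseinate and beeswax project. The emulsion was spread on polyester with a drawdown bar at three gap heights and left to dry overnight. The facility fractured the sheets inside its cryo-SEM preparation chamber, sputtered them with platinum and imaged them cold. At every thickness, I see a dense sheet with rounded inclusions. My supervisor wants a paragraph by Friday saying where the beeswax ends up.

My first impulse is to write "evenly dispersed", but would these images look different if it weren't? Even on a cold stage, a coated fracture mainly shows relief. A waxy zone could run into a protein zone without a visible seam. The inclusions only tell me that some wax stayed inside, and the rest had all night to move.

Above all, I need a section in which wax has its own color. I also need to see both faces, because wax can collect against the support even though it floats.

I will dissolve Sudan III in the melted beeswax before emulsifying, then repeat all three drawdowns as usual, with wax-free sheets alongside. Leftover stained emulsion can stand at the drying temperature for at least as long as the sheets take. A red cream layer would be a warning.

Next I will cut cross-sections, keeping track of the polyester side, and view them by differential interference contrast at about 200×. I am looking for red bands along either edge. A rim that also appears without wax is probably optical.

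Then I will book SEM of each face separately at about 1000–2500×, looking for porous crust or irregular coating on protein particles. Coverage can be patchy, so I need several fields. I will also compare contact angle, gloss and water vapor permeability with the blanks. A duller, more water-repellent, less permeable sheet would only be supporting evidence, since roughness and lipid chemistry contribute too.

Bands plus inclusions will mean "partly stratified, with some dispersed wax". Color throughout, with surfaces that agree, will mean "dispersed". Evidence for hidden layers is narrow and qualitative, so either is possible here.

If Friday comes first, I will write that the fractures showed globules and no resolved layers, and that enrichment at either face has not been excluded.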